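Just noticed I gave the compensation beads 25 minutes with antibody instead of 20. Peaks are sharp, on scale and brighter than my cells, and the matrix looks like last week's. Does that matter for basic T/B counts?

No, the extra five minutes doesn't matter, so use the matrix and carry on with your T/B counts. Compensation depends on the proportion of a fluorochrome's signal that spills into other detectors, and that stays the same even if the beads bind slightly more antibody.

Sharp peaks that are on scale and brighter than your cells are exactly what you need, and the match to last week's matrix backs that up. There's no need to restain or rerun anything.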